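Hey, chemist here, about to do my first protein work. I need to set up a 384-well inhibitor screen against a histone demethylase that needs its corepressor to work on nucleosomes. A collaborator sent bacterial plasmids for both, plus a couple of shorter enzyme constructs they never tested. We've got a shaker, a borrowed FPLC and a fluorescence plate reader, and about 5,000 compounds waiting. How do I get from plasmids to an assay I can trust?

Co-express the two proteins and purify them as a complex, which is usually more stable than the enzyme alone.

1. Sequence the plasmids. Co-transformation needs different antibiotic markers and compatible origins, ideally with only one partner His-tagged. If they are incompatible, grow separately and lyse the pellets together.

2. Test each enzyme construct with the corepressor in 50 ml Rosetta(DE3) cultures. Induce at OD600 0.6 with 0.2 mM IPTG, overnight at 18 °C. Choose the best yielder that retains its partner and demethylates nucleosomes by western blot.

3. Grow two to four litres, then run nickel affinity and gel filtration in cold 25 mM HEPES pH 7.5, 200 mM NaCl and 5% glycerol. Freeze single-use aliquots for the whole screen.

4. Screen on methylated histone peptide. For an LSD-family enzyme, detect peroxide with Amplex Red and peroxidase, omitting reducing agents. For a JmjC enzyme, supply Fe(II), 2-oxoglutarate and ascorbate, and detect NADH using formaldehyde dehydrogenase and NAD+.

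5. Use 20 µl reactions with substrate near Km, 0.01% Tween 20 and under 20% conversion. Once DMSO and inhibitor controls give Z′ above 0.5 on separate days, run your 16 plates at 10 µM.

6. Retest hits against the detection system alone, since redox-active and fluorescent compounds often mislead. Confirm survivors from fresh solid, with dose responses on nucleosomes.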